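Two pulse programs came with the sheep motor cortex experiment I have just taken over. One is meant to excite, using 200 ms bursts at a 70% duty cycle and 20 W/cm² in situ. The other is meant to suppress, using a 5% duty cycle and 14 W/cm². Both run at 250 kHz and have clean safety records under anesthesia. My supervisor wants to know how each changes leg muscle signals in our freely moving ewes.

Suppose I run the excitatory program and a ewe jumps. I would be tempted to call it a motor response, but disturbance is likelier. Either program could unsettle most conscious sheep at these intensities, and the safety records cannot tell me otherwise because they concern heat and injury.

I therefore need a table with two tolerated intensities per ewe before I collect anything. Five bursts will serve as the excitatory check, and about ten seconds as the suppressive check. Any head shake or start means I reduce that program's intensity and check again, until she carries on as normal. Passing one check does not excuse her from the other.

I will pencil in 5 W/cm² in situ, about a quarter to a third of what I inherited. With so little evidence behind that number, the table overrules it.

Each ewe's values also go into her off-target controls, which I will shuffle with on-target and no-ultrasound sessions. Suppression should remain measurable during steady walking as a small, temporary contralateral drop in electromyographic amplitude. I should not expect excitation to move a limb visibly.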